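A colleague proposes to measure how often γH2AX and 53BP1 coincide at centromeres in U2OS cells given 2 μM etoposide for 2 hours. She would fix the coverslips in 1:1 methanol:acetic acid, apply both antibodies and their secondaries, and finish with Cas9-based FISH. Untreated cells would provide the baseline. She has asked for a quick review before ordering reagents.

Starting with the FISH fixative is the natural choice, but it will erase most of her γH2AX foci even while 53BP1 stays visible. Staining completed after methanol fixation survives later acid, with largely unchanged counts, though contrast falls and overlap in damaged cells reads about a quarter low. Because labs disagree on these effects, she should pilot each antibody in both orders against a methanol-only control. I recommend approval with the sequence changed to methanol, primaries, secondaries, acid and FISH, used for treated and untreated cells alike.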